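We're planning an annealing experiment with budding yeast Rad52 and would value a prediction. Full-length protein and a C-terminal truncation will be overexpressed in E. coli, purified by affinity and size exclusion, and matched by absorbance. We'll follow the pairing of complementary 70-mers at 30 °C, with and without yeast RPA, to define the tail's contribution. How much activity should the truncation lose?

Your rates will sum the work of every kind of oligomer in the tube. Whenever a protein can be put together in several ways, removing residues may alter either what each complex does or which complexes form. Equal protein concentrations won't tell those effects apart.

I can't give you a number for yeast, but the human protein suggests a possible bias. It can form open rings alongside closed rings that bind ssDNA about tenfold more weakly and aren't stimulated by RPA. Deletions in the C-terminal part can tip it toward closure, with nothing to show for it in routine purity or folding checks. If yeast Rad52 does likewise, your truncation could look worse than its individual complexes are, and you would overstate the tail's direct contribution. Results for human RAD52 are mixed across labs, and extending them to yeast is a conjecture that you should test.

Before measuring rates, try each preparation on Resource S in 25 mM HEPES pH 7.0 with reductant. Begin with 0.2–0.6 M NaCl and adjust as needed. Examine every peak, even a solitary one, by electron microscopy class averaging, without borrowing the human elution order or subunit counts. Should both forms turn up, pool them separately and compare open against open at equal ring concentrations. Base any claim about the tail's direct role on the loss that remains in that comparison.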